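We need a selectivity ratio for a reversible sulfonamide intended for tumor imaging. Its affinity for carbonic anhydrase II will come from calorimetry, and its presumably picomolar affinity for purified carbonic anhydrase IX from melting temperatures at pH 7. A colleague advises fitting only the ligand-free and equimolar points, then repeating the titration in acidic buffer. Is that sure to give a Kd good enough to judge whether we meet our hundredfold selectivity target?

Yes, provided the curve calls for that treatment and the acidic run confirms it. For related sulfonamides with this enzyme, it gives Kd values within about twofold of those measured under weakened binding, after pH correction. It hasn't been compared directly with whole-curve fitting, so I can't say how much accuracy you gain.

The reason for the advice is that some picomolar sulfonamides stop raising the melting temperature (Tm) at one equivalent. A fit to the full series treats the absent rise as weaker binding. That inflates the isoform IX Kd and understates your selectivity.

1. Titrate 10 µM enzyme with 0–200 µM ligand in 1.5-fold steps, including wells at one and 20 equivalents. Hold solvent constant, ramp at 1 °C/min, and run a weaker reversible inhibitor in parallel.
2. If your compound follows the model, fit it conventionally. If both inhibitors flatten, troubleshoot the assay.
3. If just yours flattens at one equivalent, constrain the ligand-depletion model to that point and the ligand-free Tm. Exclude the rest of the plateau and regard the answer as tentative.
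4. Weaken binding until the complete curve fits, starting at pH 5 and using the ligand-free Tm measured there.
5. For each pH, calculate the fractions of deprotonated sulfonamide and protonated zinc-bound water from their pKa values. Multiply the observed Kd by both to get the intrinsic Kd.
6. Accept the estimate if the intrinsic values are within about twofold. A larger gap or a persistent plateau calls for an independent assay.

Divide the isoform II Kd by the accepted isoform IX Kd, using observed pH 7 values at one temperature. This ratio describes purified proteins, and apparent affinity on live cells can be roughly a hundredfold weaker. If it falls within about twofold of your target, get an independent measurement. If it clears the target comfortably, proceed to cell testing.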